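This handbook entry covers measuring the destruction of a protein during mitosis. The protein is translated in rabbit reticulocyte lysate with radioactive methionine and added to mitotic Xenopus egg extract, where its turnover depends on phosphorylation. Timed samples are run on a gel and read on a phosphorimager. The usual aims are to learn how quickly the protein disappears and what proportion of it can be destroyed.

Test each new substrate with and without dephosphorylation. Lysate kinases can phosphorylate it during translation. If moderate phosphorylation triggers destruction but hyperphosphorylation protects, this head start makes direct addition underestimate the degradable fraction. The evidence rests on one protein, so check yours.

1. Split the translation, keeping an untreated portion for comparison.
2. Incubate another portion with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating until only the fastest band remains. Soluble enzyme would carry over and disturb the extract. A plain-bead mock controls for heating and adsorption.
3. Pass every portion through a desalting spin column (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5, to remove beads and free methionine.
4. Add 2 µL of each, with similar radioactivity, to 18 µL of the same extract at 25°C. Keep the lysate fraction constant, because its kinases remain.
5. Sample for an hour. Divide the sum of all bands by the time-zero sum, so that shifting is not counted as loss.
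6. Compare rates and final levels. Later arrival at the top band and fuller degradation after treatment indicate the bias. If the portions agree, omit treatment in future.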